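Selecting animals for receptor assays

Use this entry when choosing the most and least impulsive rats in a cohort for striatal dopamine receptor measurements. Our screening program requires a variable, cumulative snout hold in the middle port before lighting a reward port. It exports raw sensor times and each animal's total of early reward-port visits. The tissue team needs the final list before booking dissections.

1. Extract pre-cue exits followed by a quick return with no reward-port visit. These canceled responses occur several times as often as early visits, yet the exported total omits them.
2. Express each response type per trial, including repeats, because rats perform different numbers of trials.
3. Separate long holds using a preset boundary, because easy holds can mask differences.
4. Rank rats on both measures and review disagreements before selecting tissue. Otherwise, a rat that repeatedly starts and aborts responses could enter the least impulsive group unnoticed.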